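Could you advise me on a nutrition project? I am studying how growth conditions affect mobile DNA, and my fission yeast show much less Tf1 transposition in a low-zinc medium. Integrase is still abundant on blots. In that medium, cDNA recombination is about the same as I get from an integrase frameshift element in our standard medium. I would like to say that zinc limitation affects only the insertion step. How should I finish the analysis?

Your recombinants arise from cDNA, with help from integrase protein that requires no catalysis. Your zinc-limited cells contain that protein and the frameshift cells lack it, so equal signals suggest something besides insertion is impaired.

Repeat the assay with several active-site mutants in standard medium, verifying that they accumulate integrase but cannot integrate. Divide your low-zinc recombination frequency by their mean. A pure insertion block should give approximately one, whereas matching the frameshift gives around two-thirds and cannot support your claim. Medium could affect recombination itself, so also test those mutants in low zinc.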